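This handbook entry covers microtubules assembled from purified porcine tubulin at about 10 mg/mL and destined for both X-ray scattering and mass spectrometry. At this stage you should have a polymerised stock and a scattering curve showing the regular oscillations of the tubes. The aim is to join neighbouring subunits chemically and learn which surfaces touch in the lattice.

1. Dissolve BS³ freshly in amine-free buffer near pH 7.4. At 1-10 mM it barely alters scattering for up to an hour, whereas the 1% formaldehyde used on cells can aggregate tubulin and disorder the lattice within 10 minutes.
2. Begin with 1 mM for 30 minutes, including shorter and longer incubations and an untreated control. Add 20-50 mM Tris, pH 8, to stop the reaction.
3. Pick the gentlest condition showing adequate linkage on a denaturing gel, to limit modification.
4. Pellet an untreated aliquot, treat its supernatant identically, and subtract that scattering at matching times, because free tubulin also contributes.
5. Discard conditions that blur the oscillations or lift intensity below about q = 0.5 nm⁻¹ relative to the control. These changes reveal disorder and aggregation.
6. Exclude links also found in the supernatant before applying a 30 Å Cα limit, since they need not come from the lattice.
7. Where formaldehyde is essential, use 0.1% for only 10-20 minutes, because damage develops later. Quench with 500 mM Tris, pH 8, and leave gel samples unheated to retain the links.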